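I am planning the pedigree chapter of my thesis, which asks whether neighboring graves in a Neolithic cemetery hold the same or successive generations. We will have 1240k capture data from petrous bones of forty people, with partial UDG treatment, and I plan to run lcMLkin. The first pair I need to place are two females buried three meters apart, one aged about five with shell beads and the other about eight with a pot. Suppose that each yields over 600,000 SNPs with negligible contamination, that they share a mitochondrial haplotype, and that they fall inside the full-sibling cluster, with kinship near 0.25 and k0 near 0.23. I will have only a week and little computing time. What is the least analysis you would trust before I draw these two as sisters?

The usual worry at a kinship of 0.25 is that parent and child share that value with full siblings, and confusing them would shift a generation. Here the ages settle it, because neither a five-year-old nor an eight-year-old can have been a mother. Your k0 agrees, lying near the sibling expectation of 0.25 and far from the zero expected for parent and child.

Could one child have been sampled twice, or the extracts mixed? A duplicate or an identical twin would give kinship near 0.5 and k0 near zero, while substantial mixing conflicts with the negligible contamination.

More distant relatives could also share a mitochondrial haplotype. However, half sisters or an aunt and niece should show kinship near 0.125 and k0 near 0.5, and double first cousins have that same kinship with a still higher k0. The closest rival is a pair with one mother and fathers who were brothers. They would fall midway between half and full siblings, with kinship of (0.125 + 0.25)/2, about 0.19, and k0 of (0.5 + 0.25)/2, about 0.38. Chance variation in inheritance leaves that slightly open, but your values clearly favor full sisters.

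Could the processing have created the resemblance? Partial UDG treatment leaves damage mainly at the read ends, which adds some noise but would hardly mimic sibling sharing across the genome. Capture bias, community endogamy and allele frequencies drawn from only forty people can all shift estimates, but are unlikely to carry a more distant pair onto the sibling expectation for both measures. Sparse overlap is no concern either, since 600,000 sites each on a panel of 1.24 million should give roughly 600,000 × 600,000/1,240,000, or 290,000, in common.

The beads, the pot and the three meters between the graves have no bearing on parentage. The girls could have died years apart and would still occupy the same generation of your pedigree.

I would trust the lcMLkin run you already plan, read alongside the ages and mitochondrial match, with no additional analysis for this pair. Draw them as full sisters. I am highly confident of that reading, and certain that they are not mother and daughter.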